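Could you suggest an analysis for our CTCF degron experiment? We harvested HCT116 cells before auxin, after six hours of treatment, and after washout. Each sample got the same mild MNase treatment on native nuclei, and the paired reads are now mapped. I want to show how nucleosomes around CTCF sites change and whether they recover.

Split your reads into 162–188 bp for flanking arrays and 122–137 bp for central protection, setting aside everything between, including 147 bp. Occupied CTCF sites can shed almost nucleosome-length DNA, so a standard filter could make rebinding resemble nucleosome gain.

Not every lab sees this, so first map fragment size against motif distance before auxin. Adjust the long class to clear the central cluster, then hold both windows fixed.

Fragile nucleosomes may also sit centrally. Interpret that signal only after CTCF ChIP at all three timepoints and H3 ChIP following mild and stronger digestion.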